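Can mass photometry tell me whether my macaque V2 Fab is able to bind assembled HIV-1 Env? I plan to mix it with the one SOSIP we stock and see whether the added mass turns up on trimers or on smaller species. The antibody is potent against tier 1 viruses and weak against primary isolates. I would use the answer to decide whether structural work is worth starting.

It can tell you about that SOSIP, but don't cancel a structure on that basis. In negative-stain EM, some V2 Fabs with your neutralization profile sit only on isolated protomers of one Env while forming intact complexes with another. A Fab-protomer peak beside an unshifted trimer peak could reflect the same behavior. The dilution needed for mass photometry can also lose weak complexes.

Run an equally incubated Fab-free sample to see how much protomer is there anyway. Then obtain CH505.N156Q SOSIP with its stabilizing chimeric gp41, E64K and A316W, especially if your antibody neutralizes better without the N156 glycan.

That construct can be purified on PGT145 followed by size exclusion. Still check binding first, particularly with any other mutant: BG505 N156D SOSIP hardly binds PGT145 and makes more non-native particles. Make sure your preparation shows intact trimers by EM, then add Fab and examine class averages.

If either Env shows Fab on whole trimers, start the structural work with that one.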